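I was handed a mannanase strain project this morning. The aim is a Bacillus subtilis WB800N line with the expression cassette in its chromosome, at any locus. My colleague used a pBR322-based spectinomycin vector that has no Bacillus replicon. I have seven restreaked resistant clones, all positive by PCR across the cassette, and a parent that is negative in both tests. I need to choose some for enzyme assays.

My first thought is the old pBR322-derived DNA in this host's chromosome. If I needed a replicating plasmid, it would matter: backbone primers amplify it, and recombination there can yield resistant cells without free plasmid.

But integration is our goal, and this vector cannot replicate in Bacillus. I have no free plasmid to verify, and we do not require a particular site. Cassette PCR with a negative parent answers my question. I will freeze all seven clones and assay their mannanase activity against the parent as usual.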